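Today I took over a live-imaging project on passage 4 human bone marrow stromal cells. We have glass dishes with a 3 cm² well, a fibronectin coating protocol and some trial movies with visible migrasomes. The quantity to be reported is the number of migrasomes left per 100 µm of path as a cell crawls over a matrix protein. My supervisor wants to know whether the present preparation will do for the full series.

The result is defined per length of path on a matrix protein, and that decides the coating for me.

I would reconsider fibronectin if the goal were simply the most migrasomes per cell. Stromal cells also produce them by pulling in their edges without going anywhere, and poly-L-lysine can then give a higher total, probably by securing the fibres. But a stationary cell has no path, so its migrasomes cannot enter our measurement. Poly-L-lysine is not a matrix protein either. Fibronectin fits the question, and I will proceed with it.

1. I will coat every dish at 5 µg/cm². The well needs 15 µg, which is 0.3 mL at 50 µg/mL.
2. I will keep the cells within passages 3–5, in low-glucose DMEM with 10% fetal calf serum, and leave enough room that trails seldom cross.
3. I will record their movement during the first day, having decided beforehand how much displacement counts as crawling. Many cells will leave no migrasomes, so I will follow plenty of fields and keep crawling cells with zero counts in the analysis.
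4. At about 24 hours I will fix with paraformaldehyde and add fluorescent wheat germ agglutinin. Waiting longer would allow more migrasomes to detach, making them harder to assign.
5. I will match each trail to its movie and count the small angular and larger round bodies along fibres, at branches and at tips. Detached ones get their own column. I will check a subset for TSPAN4, as the dye is a general membrane label.
6. For each cell, I will divide its trail count by its path length in µm and multiply by 100. I will repeat the series in three independent experiments.

I can tell my supervisor that the fibronectin preparation is suitable and that we can start.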